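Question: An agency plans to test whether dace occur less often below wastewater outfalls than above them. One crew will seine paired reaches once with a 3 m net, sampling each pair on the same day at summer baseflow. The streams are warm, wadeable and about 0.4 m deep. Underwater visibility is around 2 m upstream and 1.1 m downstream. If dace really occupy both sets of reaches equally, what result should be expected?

Model answer: Differences in operator skill or season might be the first concern, but one crew samples both halves of each pair on one day. The more serious issue is that the groups differ in a condition that may affect the measurement itself. Whenever something is harder to find in one group, unequal detection can pass for unequal occurrence. A method isn't exempt just because it seems not to depend on that condition.

The condition here is clarity. Although a net appears to need no visibility, seine detection falls as clarity declines. It is also modest to begin with, probably because mobile fish avoid the net. The agency should expect too few records everywhere, and a tendency towards fewer still downstream, which it could wrongly attribute to dace being lost below the outfalls.

Snorkeling is the better choice in both sets of reaches. It tends to outperform a small seine even near 1 m visibility, often detects dace two to three times as frequently, and is the only one of the two that improves with depth. It too loses detections in haze, so changing method must be combined with estimating what is missed. The crew should snorkel 100 to 200 m upstream at about 2 m per minute, at least twice per reach, recording clarity, depth, velocity and temperature. It should then compare upstream with downstream in an occupancy model that lets detection vary with those measurements.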